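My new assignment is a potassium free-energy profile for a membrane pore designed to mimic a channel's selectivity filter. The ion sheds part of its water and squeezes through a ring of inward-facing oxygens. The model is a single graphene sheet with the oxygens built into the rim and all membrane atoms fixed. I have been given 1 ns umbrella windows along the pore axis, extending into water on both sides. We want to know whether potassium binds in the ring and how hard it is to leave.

A tight oxygen ring sampled in short windows catches my attention because it resembles a protein site made of backbone carbonyls. In a protein, I would ask whether the side chains behind those carbonyls switch rotamers slowly. Such switches can reshape the site without touching the ion, leaving windows with inconsistent populations that positional overlap never exposes. That would call for one restrained map per rotamer and a torsional profile for each occupancy.

Here, though, the oxygens belong to a fixed sheet. There are no side chains, and the rim has the same geometry in every frame. With no torsion to become trapped, I can use the standard calculation.

1. I'll confirm the window centers, spring constants and force-constant convention against the input files. I'll also record any lateral restraint, since it sets the volume available to the ion in water.

2. I'll plot the ion's position and hydration number against time, then drop the initial relaxation from each run.

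3. I'll inspect adjacent histograms and insert windows wherever coverage is poor, most likely on the steep slopes where water is being stripped away.

4. I'll combine everything in a single WHAM calculation, take W(z) = −kT ln P(z) from the unbiased distribution, and set the plateau in water to zero.

5. I'll estimate errors by resampling time blocks longer than the correlation time, and compare early and late portions of the runs. With no applied field and the same solution on both sides, the two plateaus should match. If they don't, I'll sample longer.

6. I'll read off the depth of any well and the climb from its bottom to the highest point on the exit path.

The deliverable is one profile with error bars. I'll state that it describes a rigid membrane with this force field.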